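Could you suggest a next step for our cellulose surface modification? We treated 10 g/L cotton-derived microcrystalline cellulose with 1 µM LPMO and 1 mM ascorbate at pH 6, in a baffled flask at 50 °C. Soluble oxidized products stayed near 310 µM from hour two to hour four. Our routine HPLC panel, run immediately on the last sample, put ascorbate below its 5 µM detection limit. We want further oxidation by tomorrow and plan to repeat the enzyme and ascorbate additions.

Your ascorbate reading, below 5 µM, settles this: the reductant is spent. Enzyme alone can rescue a stall when the LPMO fails with ascorbate left over, and adding more reductant can then hurt. Your modest yield might have suggested that, but the direct measurement rules it out.

Proceed with 1 mM freshly dissolved ascorbate and 1 µM copper-loaded enzyme. Shake for about 20 hours, filter, digest with endoglucanase and quantify the oxidized dimers and trimers. Correct for dilution and subtract the four-hour value to find your gain.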